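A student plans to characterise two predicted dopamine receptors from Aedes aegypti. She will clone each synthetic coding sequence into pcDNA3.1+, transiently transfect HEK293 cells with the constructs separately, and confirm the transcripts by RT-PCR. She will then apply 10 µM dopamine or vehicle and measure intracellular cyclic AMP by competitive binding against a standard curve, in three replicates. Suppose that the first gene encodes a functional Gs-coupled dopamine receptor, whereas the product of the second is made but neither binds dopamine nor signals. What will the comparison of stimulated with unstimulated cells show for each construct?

Each construct is compared with itself, so transfection burden and basal cyclic AMP largely cancel. What doesn't cancel is anything dopamine does to the host cells, since only the stimulated wells receive it. HEK293 cells have endogenous β-adrenergic receptors, which dopamine can activate, and a rise through these could be credited to the mosquito protein.

However, dopamine is a weak agonist there, and the receptors are not abundant. To confuse the two constructs, that background would have to approach the response of an overexpressed Gs-coupled receptor at a probably near-saturating dose. At 10 µM I'd expect it to be small or undetectable, although it varies among cell stocks and a phosphodiesterase inhibitor can make it more visible.

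The other mismatch is between cell extracts and the standards. Extract components can shift competitive binding, but they should affect stimulated and vehicle samples similarly. Provided she uses matched buffer and stays within the curve's working range, that won't create or erase a severalfold difference. Constitutive activity of the first receptor could raise its baseline, but would usually only reduce the fold response.

You should therefore see a clear rise with the first construct, roughly severalfold or more, and little or no change with the second, even though both are positive by RT-PCR. I'd include empty-vector cells with and without dopamine to document the host background. The second construct should match those cells, while the first should stand well above them.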